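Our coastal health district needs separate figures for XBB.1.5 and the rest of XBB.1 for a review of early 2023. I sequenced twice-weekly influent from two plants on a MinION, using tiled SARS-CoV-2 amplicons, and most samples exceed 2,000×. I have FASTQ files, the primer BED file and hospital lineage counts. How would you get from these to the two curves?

Your groups are so close that a few mutations decide the split. Real XBB genomes carry changes beyond their lineage's barcode, sometimes matching a neighbor's, so barcode fitting can move abundance onto the wrong curve. Additional reads and bootstraps inherit that same mismatch.

I would download the complete mutation-annotated tree covering early 2023, with lineage labels and inferred ancestors, and run WEPP on your reads, primers and reference. Mask bases below Phred 20 and check how much coverage survives. WEPP uses read placements to choose individual genomes from the tree, fits their proportions, and repeatedly merges rare ones and tests close relatives.

Build the curves by summing those proportions into XBB.1.5 and other XBB.1, resolving aliases so descendants land correctly. Where indistinguishable genomes straddle the groups, plot their combined share.

Evidence for nanopore is thin, and an advantage on real wastewater is not established. Simulate known mixtures of real XBB genomes with nanopore errors, and compare your curves with hospital proportions, allowing about a week's lag.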